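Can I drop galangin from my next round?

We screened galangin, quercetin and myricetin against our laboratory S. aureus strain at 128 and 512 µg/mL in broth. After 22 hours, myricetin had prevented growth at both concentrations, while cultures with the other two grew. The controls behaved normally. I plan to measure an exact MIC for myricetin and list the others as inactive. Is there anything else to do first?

Best answer: Test lower concentrations before dropping either one. With some flavonols, S. aureus stops growing at the MIC but grows again at two to four times that amount, a pattern often called the Eagle effect. Both of your doses could lie above such a window. Myricetin can kill at high doses without regrowth, so its success doesn't validate those doses for the others.

Give all three a twofold series from 8 to 512 µg/mL, with constant solvent and matching cell-free blanks. Judge each well separately, because only one or two dilutions may work. Keep any compound that cuts growth by about half at any concentration, then determine its MIC, extending downward if the lowest well is inhibited.

For now, record growth at the two doses after 22 hours and add "MIC not determined." Writing "MIC > 512 µg/mL" requires growth all along the series.

You may find no window, as results for the same flavonol vary between labs. If one appears, confirm it in your strain with a fresh series read hourly for 24 hours.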